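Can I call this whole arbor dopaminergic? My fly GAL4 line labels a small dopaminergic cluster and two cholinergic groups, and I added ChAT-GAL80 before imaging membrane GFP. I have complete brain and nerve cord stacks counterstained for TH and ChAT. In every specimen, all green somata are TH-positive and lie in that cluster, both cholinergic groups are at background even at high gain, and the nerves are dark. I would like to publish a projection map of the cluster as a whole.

Images like yours arise when GAL4 switches on a reporter and GAL80 blocks that activation in some of the cells. Each cell with enough unblocked GAL4 sends GFP into its processes, and the microscope records them all together.

Trouble comes when someone infers the silenced cells from the name of the GAL80 transgene. An entire group can express the corresponding gene and still remain labeled, probably because it makes too little GAL80 for its amount of GAL4. That is why the parent line's cell types stay candidates until their silencing is observed. When some persist, you have to account for their known arbors first and confirm the remainder with a cleaner driver.

You have already observed the silencing. Both cholinergic groups lack the reporter in the very specimens you will trace, and neither the cord nor the nerves supply other labeled fibers. So yes, the arbor belongs to your cluster, and you can map it in the ordinary way.

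1. Record the number and position of the labeled somata in each specimen, so readers know what the map represents.

2. Follow the neurites from those somata through the full stack. Work in individual sections, since a maximum projection can make crossing fibers look joined.

3. Assign all the labeled branches to the cluster. You have no other arbors to subtract.

4. Locate the terminals against neuropil boundaries, for which your ChAT channel should help, and check that the tips are bright enough to follow.

5. Compare specimens and report which branches are consistent and which vary.

6. Publish the map with the full genotype and a panel showing the counterstained somata, including the dark groups.

Describe it as the combined arbor of the cluster, as you intended, since individual members may project differently. You do not need another cross to establish whose fibers these are.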